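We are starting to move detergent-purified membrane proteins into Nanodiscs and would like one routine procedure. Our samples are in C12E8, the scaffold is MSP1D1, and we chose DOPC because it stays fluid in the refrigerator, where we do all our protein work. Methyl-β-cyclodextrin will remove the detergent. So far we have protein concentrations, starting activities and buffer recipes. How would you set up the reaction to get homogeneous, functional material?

Take the assembly step out of the refrigerator. With cyclodextrin, fluid lipid is not enough: low temperatures reduce both disc yield and uniformity, probably because lipid exchange cannot match the speed of detergent removal. Extending a cool incubation is not a dependable remedy.

Total your detergent, including what the lipid stock brings and the concentrator retains. For C12E8, millimolar concentration is 18.6 times the percentage (w/v). Use glycerol-free buffer and about eight scaffolds per protein, and titrate added lipid from zero in small trials.

Bring each mixture to 30 °C for 5 minutes before adding one molar equivalent of cyclodextrin per detergent, and mix straight away. Keep it warm for 10 minutes in 100 µl, or 15 at millilitre scale. Then spin at 100,000 × g for 20 minutes at 4 °C and run cold, detergent-free size exclusion.

This advice rests on empty discs, so test each protein. Resolubilise some product with detergent and substrate, and compare turnover with your starting values. For fragile proteins, use the lowest temperature that gives a sharp peak and preserves activity.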